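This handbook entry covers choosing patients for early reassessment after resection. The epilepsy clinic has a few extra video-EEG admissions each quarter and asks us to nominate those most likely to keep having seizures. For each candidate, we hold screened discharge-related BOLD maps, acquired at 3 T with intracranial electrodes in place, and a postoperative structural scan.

1. Overlay all significant clusters on the cavity, because electrode artefact may make the important one look minor.
2. Nominate on imaging grounds only when a confident map has no cluster resected, since that pattern suggests poor outcome.
3. Label spared peaks with some activation resected as indeterminate, and prioritise those patients on clinical grounds. Many do well, so automatic nomination would waste admissions.
4. Continue routine follow-up for everyone, because removing the peak guarantees nothing.
5. Audit nominations against one-year outcomes, because evidence is sparse and inconsistent across hospitals.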